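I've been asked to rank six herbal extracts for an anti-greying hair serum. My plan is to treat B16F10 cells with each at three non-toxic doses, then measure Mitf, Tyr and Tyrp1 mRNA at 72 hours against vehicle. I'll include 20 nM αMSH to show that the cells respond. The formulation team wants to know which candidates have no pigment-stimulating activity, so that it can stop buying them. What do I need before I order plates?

In B16F10 cells grown alone, these three transcripts can stay flat under an extract that does stimulate melanogenesis, even beside a working positive control. The same extract can raise all three when a little αMSH or keratinocytes are present. My plan could therefore strike off a useful herb. This has only been documented for one formulation, so I'll check each of ours.

I need five conditions: vehicle, 0.2 nM αMSH, extract near its non-toxic limit, that extract dose plus 0.2 nM αMSH, and 20 nM αMSH. The combination is the priming test, and it's the well I mustn't leave out.

At 72 hours I'll calculate 2^(−ΔΔCt) against β-actin, comparing the combination with 0.2 nM alone. That low dose should do nothing by itself, and I'll reduce it if it does. If 20 nM fails to raise Mitf and Tyr, I'll fix the assay first.

Herbs that work alone need no priming. Those that work only in combination stay on the list as "active with priming". The rest go into keratinocyte co-culture before I tell anyone to stop buying them.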